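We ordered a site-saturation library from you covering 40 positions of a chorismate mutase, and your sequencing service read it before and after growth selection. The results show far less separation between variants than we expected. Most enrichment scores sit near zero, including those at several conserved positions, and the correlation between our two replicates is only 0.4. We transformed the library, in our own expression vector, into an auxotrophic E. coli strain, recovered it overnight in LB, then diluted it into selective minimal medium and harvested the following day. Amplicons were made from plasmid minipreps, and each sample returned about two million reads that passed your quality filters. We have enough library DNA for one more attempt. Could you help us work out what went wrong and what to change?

The likeliest problem is weak selection because the enzyme is overexpressed. Even badly impaired chorismate mutases can support growth when abundant. Nutrient carryover from LB and too few generations would compress scores further, while a transformation bottleneck could add noise. Two million reads is ample for roughly 800 protein variants.

Check stop codons in your existing data first, if the design includes them. Depleted stops with neutral substitutions at conserved positions suggest excess expression. Undepleted stops suggest carryover, cross-feeding, too little growth or a host that isn't fully auxotrophic. Missing variants or discordant input counts suggest a bottleneck.

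Before using the remaining DNA, pilot wild type, an inactive mutant and ideally a partially active one, separately and mixed. Reduce induction until they separate clearly. If they won't, use a weaker promoter or ribosome binding site, or a degradation tag. Your preselection minipreps can also supply more library if their coverage is good.

For the repeat, aim for at least 100,000 transformants in each of two independent transformations, and freeze aliquots. Pregrow in minimal medium with phenylalanine and tyrosine, wash twice, take the input sample, and start selection at an OD600 near 0.01. Passage before saturation and sample at about five, ten and fifteen generations, alongside a supplemented control.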